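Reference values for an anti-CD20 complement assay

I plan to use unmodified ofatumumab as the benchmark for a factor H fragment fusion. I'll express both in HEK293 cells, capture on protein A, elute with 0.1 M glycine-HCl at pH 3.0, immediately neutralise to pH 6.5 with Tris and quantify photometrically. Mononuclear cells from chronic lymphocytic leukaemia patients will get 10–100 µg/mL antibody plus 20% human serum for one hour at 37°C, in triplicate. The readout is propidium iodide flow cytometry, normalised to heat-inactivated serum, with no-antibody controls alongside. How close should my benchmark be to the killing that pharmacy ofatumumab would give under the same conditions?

Your antibody will come from a different host cell than the pharmacy product and will pass through pH 3.0, so its Fc glycans and aggregate content may differ slightly. Both can influence complement activation. To spoil the benchmark, though, they would have to change C1q recruitment substantially or inactivate much of the antibody.

Neither is likely here. Ofatumumab's strong complement activity comes mainly from its membrane-proximal CD20 epitope, slow dissociation and human IgG1 Fc, all of which follow from its sequence. HEK293 cells add ordinary mammalian Fc glycans, and differences in galactosylation tend to shift complement potency modestly, most visibly when antibody is limiting. Brief acid elution with immediate neutralisation is routinely tolerated by IgG1, and commercial antibody manufacture generally includes protein A capture and a low-pH hold as well.

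Your doses also leave a margin. At 10–100 µg/mL, roughly 70–700 nM, you are near or above CD20 saturation, so losing a few percent of active antibody would barely alter cell coating. Killing will depend much more on each patient's CD20 density, complement regulators such as CD55 and CD59, and the serum, all of which would affect both preparations alike.

Expect your benchmark to give essentially the same killing as pharmacy ofatumumab on the same cells and serum, probably within or near ordinary assay variation. It is a sound reference for the fusion, particularly as both share the same expression and purification.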